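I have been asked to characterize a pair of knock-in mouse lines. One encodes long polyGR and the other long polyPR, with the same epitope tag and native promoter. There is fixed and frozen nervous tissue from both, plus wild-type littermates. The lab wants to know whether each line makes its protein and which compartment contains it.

Most people would stain the tag, then check any blank with a repeat antibody. I cannot call absence that way. Both stains need accessible epitope, and both can miss long polyPR despite convincing polyGR staining. The familiar nuclear pattern comes from short, overexpressed repeats.

I will first quantify RNA with primers common to both inserts, then test SDS-denatured extracts in repeat-specific sandwich immunoassays against littermate background. If PR appears in extracts alone, I will record that the line makes it and that I cannot assign a compartment.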